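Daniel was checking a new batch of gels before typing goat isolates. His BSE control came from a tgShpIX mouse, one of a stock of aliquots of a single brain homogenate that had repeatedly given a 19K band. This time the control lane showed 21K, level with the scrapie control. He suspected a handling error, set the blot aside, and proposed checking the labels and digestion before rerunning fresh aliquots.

Daniel's response is right. An unexpected 21K band can be a real BSE result when the agent has passed through a new recipient. Some tgShpIX mice produce it, even though another line with the same PrP may give only 19K. Identifying an isolate in that situation takes individual blots and a comparison of transmission efficiency across ARQ, VRQ and bovine PrP mice.

Here, however, the control is an aliquot of one brain homogenate already known to give 19K. No new animal lies between the earlier blots and this one, so variation among recipients cannot explain the change. Survival scores and further bioassays would add nothing.

He should treat this as an ordinary failed control. He should check the tube identity and loading order, confirm the proteinase K digestion conditions, and run fresh aliquots of both controls beside a size marker. Using both the old and new gel batches will show whether the gels contribute. Once the BSE control again runs below the scrapie control, he can proceed with the typing.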